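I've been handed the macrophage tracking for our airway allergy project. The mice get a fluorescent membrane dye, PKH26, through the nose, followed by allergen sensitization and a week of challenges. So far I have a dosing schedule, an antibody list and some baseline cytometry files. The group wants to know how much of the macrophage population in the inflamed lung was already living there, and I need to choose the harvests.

Ordinarily I'd verify labeling at the start and finish, but both could look clean, as could saline controls, while dendritic cells carry dye in between and masquerade as residents. Monocytes and granulocytes may never warn me. So I'll sample labeled allergen and saline mice early and late in challenge week, setting background with an undyed allergen mouse. I'll gate dendritic cells by low CD68 and, if they're positive, reanalyze macrophages with stricter exclusion. The evidence is thin, so I need my own measurement. Interstitial macrophage labeling goes down as a baseline value, since it needn't mean failure.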